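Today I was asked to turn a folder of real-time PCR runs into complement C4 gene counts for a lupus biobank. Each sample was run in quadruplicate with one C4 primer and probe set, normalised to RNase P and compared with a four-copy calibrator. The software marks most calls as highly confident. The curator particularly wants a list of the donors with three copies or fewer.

These numbers come from the copies that my primers can amplify. If a variant blocks priming on one of four copies, every well reports three, and the software sees nothing wrong. I will therefore list such donors as "3 detected, 4 not excluded," without changing their integers. Then I will run two C4 assays at separate primer sites with different reference genes, including on the confident calls. Agreement will confirm a count. If my original assay alone reads one lower, I will sequence across its binding sites rather than average the results.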